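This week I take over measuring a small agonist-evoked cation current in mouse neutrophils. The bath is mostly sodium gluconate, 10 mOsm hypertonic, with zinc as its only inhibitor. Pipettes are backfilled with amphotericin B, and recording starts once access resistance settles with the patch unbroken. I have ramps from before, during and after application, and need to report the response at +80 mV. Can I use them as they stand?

The usual approach is to replace chloride, keep the bath slightly hypertonic and subtract the baseline, and its weakness is that a dialyzed neutrophil develops an anion current anyway. After break-in, that current builds over minutes without swelling, and gluconate carries enough of it to inflate a small outward signal. For ruptured cells, I would want 100 µM NPPB present.

My cells, however, were reached through amphotericin pores in an intact patch. They never underwent the dialysis that triggers the problem, and under these conditions the anion current stays essentially absent. Adding NPPB would only risk side effects on the channel I care about. The existing solutions are suitable, and I have no reason to repeat the recordings.

I will apply the normal checks for a stable seal and steady access, discarding any cell whose patch broke accidentally. Then I will correct the junction potential, subtract the averaged baseline ramps from those in agonist, and read the difference at +80 mV. I will report it per unit capacitance, along with recovery on washout.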